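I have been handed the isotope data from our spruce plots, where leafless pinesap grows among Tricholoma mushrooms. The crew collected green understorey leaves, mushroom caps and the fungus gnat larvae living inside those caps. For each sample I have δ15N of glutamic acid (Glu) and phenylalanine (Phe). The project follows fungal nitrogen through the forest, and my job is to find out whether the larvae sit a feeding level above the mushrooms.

Can I trust the Glu–Phe difference here? It fails when the consumer is a plant living on a fungus, because the plant's Phe climbs far above the fungal value while its Glu hardly moves. For pinesap, I would compare each amino acid separately with green neighbours and the fungus.

But my consumers are insects. Their Phe stays near the dietary value, and their Glu gains about 7–8‰ per step. I will calculate trophic position as usual, (Glu − Phe + 8.4)/7.6 + 1, and see whether the larvae exceed the caps by about one.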